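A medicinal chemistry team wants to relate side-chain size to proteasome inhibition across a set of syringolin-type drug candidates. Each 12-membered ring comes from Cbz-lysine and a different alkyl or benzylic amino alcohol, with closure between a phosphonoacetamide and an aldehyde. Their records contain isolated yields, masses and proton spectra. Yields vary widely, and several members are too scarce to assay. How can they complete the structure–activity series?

A complete series requires dependable closure, so consider what determines each yield.

The chain ends must first meet. Secondary amides favor extended, trans arrangements, giving side reactions time to compete. Alkylating an amide makes bent arrangements more accessible, which suggests a removable substituent such as 2,4-dimethoxybenzyl (Dmb).

The ends must then react. The central amide seems the best bending point, but its nitrogen adjoins the aldehyde's α-carbon. Bulk there can cancel the folding benefit and prevent closure altogether. That leaves the lysine ε-nitrogen, where Dmb generally gives yields around 80–90%. This mechanism is plausible but unproven, so try your scarcest member first. Methyl helps too little to serve as a stand-in.

The order of steps follows, because reductive amination needs a free amine:

1. Alkylate Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents) and NaBH₃CN in methanol with acetic acid, overnight at 40 °C.
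2. Phosphonoacetylate that nitrogen, couple each amino alcohol, and oxidize with periodinane.
3. Introduce each aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents; THF, 5 mM), stirring overnight.
4. Deprotect for four hours in 9:1 TFA/thioanisole at 50 °C, and confirm each monomer before elaboration and assay.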